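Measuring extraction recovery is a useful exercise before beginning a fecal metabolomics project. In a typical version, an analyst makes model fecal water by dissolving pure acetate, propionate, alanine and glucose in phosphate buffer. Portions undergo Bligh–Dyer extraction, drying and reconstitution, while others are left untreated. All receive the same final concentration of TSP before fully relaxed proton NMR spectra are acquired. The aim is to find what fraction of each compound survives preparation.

Whether direct integration is suitable depends on what else is in the tube. Extracts of real feces can contain broad background between 1 and 5 ppm, probably from residual macromolecules. It adds area even beneath sharp peaks and calls for ultrafiltration, or for local-minimum subtraction tuned against ultrafiltered aliquots.

This mixture was made entirely from pure small molecules, so it has no such source of background. Ordinary integration is appropriate, and additional subtraction would only risk trimming real signal.

Phase each spectrum, apply routine baseline correction, and integrate a resolved resonance for each compound, keeping clear of water. Calculate concentration as C = C(TSP) × [A/A(TSP)] × (9/N), where A is the peak area and N is the number of contributing protons. For glucose, account for both anomers.

After adjusting for volumes, divide the extracted concentration by the untreated concentration to obtain recovery. A shortfall can be read as preparation loss, such as from partitioning or drying. When the project moves to actual stool, its baselines will need their own inspection.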